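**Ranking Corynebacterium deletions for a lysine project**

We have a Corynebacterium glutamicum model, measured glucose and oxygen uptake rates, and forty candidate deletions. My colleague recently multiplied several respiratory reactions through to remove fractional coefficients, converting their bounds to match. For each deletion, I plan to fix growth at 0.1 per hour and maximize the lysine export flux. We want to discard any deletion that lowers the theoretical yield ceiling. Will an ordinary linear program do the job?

**Best answer**

Yes, ordinary flux balance analysis is right for this question.

An edit like your colleague's matters when the objective adds up many fluxes, as it does when you minimize total flux or the distance to a parent strain's fluxes. Doubling an equation halves its flux and changes its weight in the sum. The optimizer may then prefer another pathway, or even call a viable mutant dead. For nearest-state predictions, the remedy is to measure distance in each metabolite's total production, where the factor drops out.

You, however, are maximizing one export flux. Every steady state of the old model has a counterpart in the edited model with exactly the same lysine output, so the ceiling cannot move. Go ahead as follows.

1. Impose Sv = 0, where S is the stoichiometric matrix and v holds the fluxes. Keep the usual direction and maintenance constraints.
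2. Fix glucose uptake at its measured value, cap oxygen uptake at its measured value, and set biomass flux to 0.1 per hour.
3. Maximize lysine export in the intact model to obtain a baseline.
4. For each candidate, use the gene rules to find the reactions that lose their enzyme, and set both their bounds to zero. Leave a reaction open if an isoenzyme remains.
5. Solve again and record the solver status, restoring the bounds before the next candidate. Infeasibility means that the mutant cannot meet your imposed rates, although it might grow more slowly.
6. Divide maximum export by glucose uptake to get the molar yield. Discard candidates that are infeasible or fall below the baseline by more than numerical tolerance.

Report these yields as upper limits under your stated conditions, since real strains may secrete much less. Several internal flux patterns may reach the same maximum, but the maximum itself is unique, and it is all your decision requires.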